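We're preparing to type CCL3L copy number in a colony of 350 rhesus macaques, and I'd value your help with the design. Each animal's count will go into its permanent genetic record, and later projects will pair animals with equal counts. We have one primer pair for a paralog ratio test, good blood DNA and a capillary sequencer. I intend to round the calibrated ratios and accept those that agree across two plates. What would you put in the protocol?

Accepting two matching plates could leave you pairing animals that differ by a copy. A primer-site variant can keep one copy from amplifying, so both plates return the same confident integer, one below the truth. This is established for a pseudogene-based human beta-defensin test in Europeans. The rate there does not transfer to macaques, but your primers cannot be presumed safe.

Since pairing depends on exact counts, I would base the records on multiplex ligation-dependent probe amplification (MLPA). Place several probes across the macaque repeat, add single-copy reference probes, and include known-copy DNAs spanning your range in every batch. Allow extra time, money and DNA. Avoid single-marker quantitative PCR as the confirmation, because it too can read low.

If you hope to keep the ratio test for routine work, assess it first:

1. Choose about 50 animals with confident calls. Include high counts, where undercounting is more frequent.
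2. Retype them by MLPA, running the same known-copy references in both assays.
3. Repeat every mismatch, to separate a poor run from a lasting difference.
4. If some animals keep reading lower by the ratio test, use multi-marker calls for the whole colony. You will have shown an undercount, although this comparison cannot say what produces it.
5. If none do, up to about 6% of calls could still be low. Keep the test only for purposes that can tolerate that.

Should colony-wide MLPA be beyond your means, try adding ratio tests whose primer sites do not overlap, and verify that the combination matches MLPA. Independent tests are unlikely to miss the same copy, so their agreement justifies a plain integer.

Record anything supported by one primer pair as, for example, "5 detected, 6 not excluded", and never add a copy without evidence. Pair the animals only on counts confirmed with several markers.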